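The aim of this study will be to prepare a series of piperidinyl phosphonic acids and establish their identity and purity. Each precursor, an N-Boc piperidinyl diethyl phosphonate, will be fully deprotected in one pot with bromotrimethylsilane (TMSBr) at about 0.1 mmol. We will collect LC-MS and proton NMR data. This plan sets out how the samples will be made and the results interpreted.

Most chemists would use TMSBr alone and read any peak 28 mass units high as leftover monoester. However, bench experience predicts N-alkylation, and the N-ethyl product has that same mass.

We will therefore stir each precursor with 3.5 equivalents of 3-mercaptopropyl silica and 6.0 of triethylamine in dry acetonitrile before adding 5.0 of TMSBr at 0 °C. After 12–48 hours at room temperature, samples showing +28 will be desalted for NMR. O-ethyl signals will call for more time or TMSBr. For N-ethyl signals, we will try a repeat with more thiol silica.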